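Genus-specific primers are meant to pick one group of organisms out of a crowd. Those for the diatom Pseudo-nitzschia, taken into Arctic water, also amplify a cold-water diatom of another genus. Its product is a plausible size, so the species count goes up and every true member's share goes down. A test's selectivity depends on the company in which you use it.

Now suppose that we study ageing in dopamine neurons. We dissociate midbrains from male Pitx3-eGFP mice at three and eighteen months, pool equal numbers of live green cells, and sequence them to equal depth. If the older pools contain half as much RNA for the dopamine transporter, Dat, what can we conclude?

We have trusted one identifier to fill the tube, and any stranger it admits shrinks the rightful occupants' share. GFP is our primer pair, and other green neurons are our extra diatom. Recover more of them from old brains, and Dat falls without any cell changing its expression.

Those neurons exist. Pitx3-eGFP labels a Dat-low population, roughly half non-dopaminergic, that can swell from about a tenth in tissue to over half after adult sorting, probably because long-projecting dopamine neurons survive poorly. So before claiming downregulation, sequence single cells and compare ages within clusters co-expressing Th, Slc18a2 and Dat. Then check composition and Dat signal in intact sections at both ages, midline included.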